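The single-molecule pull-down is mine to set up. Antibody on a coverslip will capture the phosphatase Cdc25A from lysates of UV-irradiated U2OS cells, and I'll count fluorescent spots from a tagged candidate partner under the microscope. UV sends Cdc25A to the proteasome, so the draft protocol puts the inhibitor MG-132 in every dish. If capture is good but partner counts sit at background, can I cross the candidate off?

I can't yet. In sterol-treated SV-589 fibroblasts, MG-132 preserves HMG CoA reductase and improves recovery of one partner, Insig-1, while reducing that of another, UBIAD1. I don't know that Cdc25A follows suit, but if so, good capture would falsely reassure me.

I'll irradiate equal cell numbers with and without inhibitor, harvest together before Cdc25A vanishes, and measure both proteins in lysates and on coverslips. I'll compare raw partner counts above control IgG, since extra Cdc25A alone can depress a ratio. If MG-132 reproducibly lowers counts, it goes, and I'll retest any negatives. If counts hold or climb, it stays.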